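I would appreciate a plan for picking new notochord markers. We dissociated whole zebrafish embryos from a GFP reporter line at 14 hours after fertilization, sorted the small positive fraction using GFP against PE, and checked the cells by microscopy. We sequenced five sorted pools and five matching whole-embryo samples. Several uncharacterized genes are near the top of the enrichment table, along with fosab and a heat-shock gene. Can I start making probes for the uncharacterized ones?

Your embryos are only 14 hours old, so they have no differentiated digestive organs. In older larvae, pancreatic cells can slip into a sort and fill the top ranks with very abundant enzyme transcripts, pushing real markers far down. Those cells do not exist yet in your material. You can read the ranking in the ordinary way and start at the top.

1. Test sorted against whole-embryo counts with a standard tool such as DESeq2, including clutch in the design if the samples are paired.
2. Keep well-expressed genes with an adjusted p-value below 0.05, and order them by shrunken fold change.
3. Give fosab and the heat-shock gene low priority, since dissociation commonly induces them.
4. Confirm that familiar notochord genes such as tbxta and shha are enriched, as a routine positive control.
5. Make probes for your best ten or so uncharacterized genes, and stain intact embryos of the same stage.

There is no reason to add a dissection or a digestive enzyme assay before going ahead.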